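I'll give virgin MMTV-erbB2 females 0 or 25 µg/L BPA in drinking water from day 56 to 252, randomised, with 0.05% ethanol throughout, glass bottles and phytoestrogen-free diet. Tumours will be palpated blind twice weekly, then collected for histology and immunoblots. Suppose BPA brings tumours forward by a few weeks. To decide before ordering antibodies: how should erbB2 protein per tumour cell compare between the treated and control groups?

Because erbB2 is driven by a hormone-responsive promoter, it is worth asking whether BPA could simply turn up the transgene. However, the MMTV response elements answer to glucocorticoid, progesterone and androgen receptors, and are not directly activated by the oestrogen receptor. BPA would need an indirect route, such as a substantial, sustained rise in progesterone or prolactin signalling.

The exposure makes that unlikely. A 25 g mouse drinking roughly 4 mL daily receives about 4 µg/kg/day of a weak oestrogen that is largely conjugated on first pass, against a background of normal ovarian cycling. Tumours in both groups will also have been selected for strong erbB2 activity, and in this model they are usually oestrogen receptor negative. Earlier onset needs no extra receptor, since modest changes in proliferation or apoptosis could bring it about.

I will order total and phospho-erbB2, with an epithelial marker such as keratin 18 for normalisation, and Akt and phospho-Akt to examine signalling. I expect erbB2 protein per tumour cell to be high and about the same in both groups.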